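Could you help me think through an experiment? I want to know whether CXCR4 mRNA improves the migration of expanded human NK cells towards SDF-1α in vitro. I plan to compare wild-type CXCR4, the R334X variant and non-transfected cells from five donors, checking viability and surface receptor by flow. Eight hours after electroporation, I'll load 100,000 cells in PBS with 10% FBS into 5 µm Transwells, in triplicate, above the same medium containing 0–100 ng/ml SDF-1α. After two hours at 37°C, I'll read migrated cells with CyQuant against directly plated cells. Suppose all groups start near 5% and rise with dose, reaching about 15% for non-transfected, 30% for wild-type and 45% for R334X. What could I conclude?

Let's walk the cells through and see whether anything besides CXCR4 could give us 15, 30 and 45%.

First come the pulse and the RNA, which our non-transfected cells never experience. Electroporation can stress cells, and foreign RNA can trigger innate sensing. To explain the result, though, these would have to raise the SDF-1α response from 10 points above baseline to 25 while leaving baseline movement unchanged. Damage at eight hours is more likely to slow migration, and both transfected groups get the same treatment yet differ. An irrelevant mRNA control would tighten the attribution, but a rise in surface CXCR4 by flow would already support it well.

Next we have the medium and membrane. PBS is a lean medium, but the serum supplies some glucose and divalent cations, and coats the plastic. Serum proteases can clip SDF-1α, and surfaces can adsorb some. Over two hours, these effects could shift the absolute percentages or apparent potency, but all groups share them, and the dose response shows that active chemokine remains. The 5 µm pores suit NK cells.

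Finally, CyQuant reports nucleic acid, so could the added mRNA or dead cells inflate our counts? Residual mRNA is tiny beside cellular nucleic acid, nowhere near a two- or threefold effect, and debris falling through would also raise the zero-chemokine wells. Plating standards from each group in the same medium covers differences in signal per cell.

With comparable viability and consistent donors, we can conclude that CXCR4 mRNA improves migration towards SDF-1α in vitro, about twofold for wild-type and threefold for R334X at the top dose. The variant's advantage fits its truncated tail, which impairs desensitisation and internalisation. We would need similar starting surface levels to credit that mechanism over greater expression, but the improvement stands either way.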